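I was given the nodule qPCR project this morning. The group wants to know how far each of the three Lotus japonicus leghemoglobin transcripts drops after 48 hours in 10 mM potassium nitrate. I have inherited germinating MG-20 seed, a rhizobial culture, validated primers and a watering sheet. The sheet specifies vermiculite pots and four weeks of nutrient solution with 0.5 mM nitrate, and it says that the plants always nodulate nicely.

If I simply followed the sheet, I could report fold drops around half their real size, with Lb1 probably understated most. Good nodulation doesn't tell me that leghemoglobin is fully expressed, since just two days at 0.5 mM can repress it substantially.

I'll therefore water with nitrogen-free solution from inoculation and keep my controls on it until harvest. During the final 48 hours, one set will get 10 mM nitrate and another 0.5 mM. I'll compare both with the zero-nitrate plants, gene by gene, so the low dose's own effect becomes visible.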